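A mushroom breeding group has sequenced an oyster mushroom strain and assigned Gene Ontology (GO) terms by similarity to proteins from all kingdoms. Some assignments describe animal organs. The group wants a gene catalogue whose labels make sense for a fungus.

Many broad GO terms were defined around animals, and curators reused their descendants and regulators elsewhere. Deleting everything beneath a taxon-forbidden term therefore loses real biology in plants, and may in fungi, so count your conflicts.

Experiments establish which terms apply, so collect experimentally supported terms across all fungi, add fungus-only terms, and include their ancestors. Review each constraint conflict, keeping real processes and rebuilding after rejecting unsound annotations.

Similar proteins may share a general function, so replace each excluded prediction with its most specific allowed ancestor along every upward path, as a hypothesis.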